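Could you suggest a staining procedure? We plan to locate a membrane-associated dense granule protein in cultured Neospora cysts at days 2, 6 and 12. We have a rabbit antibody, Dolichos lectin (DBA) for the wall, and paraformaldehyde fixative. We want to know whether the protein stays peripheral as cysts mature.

Your antibody needs an opening in the very structure that holds its target. Treatments that loosen a sample can also remove what is exposed on it. Prolonged warm enzymatic detachment of macrophages, for instance, lowers their CD11b staining, probably by cutting the marker. Here, detergent could empty the rim and make the protein appear to relocate.

In Toxoplasma, sensitivity grows with age, and continuous 0.01% saponin can strip GRA5 from mature cysts. For Neospora this is only a suspicion, so pilot days 2 and 12. Compare continuous 0.01% saponin with one 10-minute pulse followed by detergent-free buffers. A rim surviving only the pulse would point to extraction. Pulsed Toxoplasma walls don't stain with DBA at days 1 to 3, so keep more strongly permeabilized coverslips alongside at every age.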